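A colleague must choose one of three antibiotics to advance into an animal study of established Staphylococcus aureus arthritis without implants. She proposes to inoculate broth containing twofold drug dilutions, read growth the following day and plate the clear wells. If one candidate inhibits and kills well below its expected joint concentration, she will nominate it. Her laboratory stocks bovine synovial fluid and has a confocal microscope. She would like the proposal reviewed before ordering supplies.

In an infected joint, S. aureus can live as both microscopic aggregates and visible clumps, and freshly inoculated broth supplies neither. In shaken synovial fluid, the first grow into the second within hours. Bovine fluid can raise the minimum inhibitory concentration (MIC) roughly 4–30-fold, usually with a further severalfold rise when treatment starts six hours late. Her winner's apparent margin could therefore vanish. Laboratories do not all find the same shifts, so she should measure each candidate with her own strain and fluid lot.

Begin with a pilot, shaking about 10^5 colony-forming units/ml in 50 µl of fluid per well at 37°C and 200 rpm. Examine it every hour, and size aggregates by SYTO 9 staining and confocal imaging at 2, 6 and 9 hours and overnight. If there are none, comparing fluid with broth suffices.

Otherwise, set up fresh plates and dose when the pilot indicates. Pencil in 6 hours for 5–30 µm aggregates, with 9 hours a rougher guess for visible clumps. Early clumping calls for a restart only of the wells meant to be microscopic.

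At each dosing time, count companion wells after sonication for 5 minutes at 45 kHz and digestion with 100 µg/ml proteinase K for 30 minutes at 37°C. Verify separation by Gram stain, since an unbroken clump yields just one colony.

Give the intact wells 50 µl of double-strength drug in the same fluid. Match bacterial loads across both sizes and across broth and fluid controls treated at inoculation. Spin the plates 24 hours later and read the MIC, then disperse and plate to locate 99.9% killing relative to the count at dosing.

It remains an open question whether size changes the response, so keep the sizes separate unless both MIC and killing match. Advance the drug with the best margin against whichever size it handles less well.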